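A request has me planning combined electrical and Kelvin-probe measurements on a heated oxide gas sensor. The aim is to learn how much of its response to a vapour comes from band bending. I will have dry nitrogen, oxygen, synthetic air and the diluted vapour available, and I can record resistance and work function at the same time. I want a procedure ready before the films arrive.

The standard move is to calibrate with dry oxygen and read the vapour against that line, but this assumes oxygen changes only band bending. Work function also contains electron affinity and the bulk Fermi position, and a line may never appear. On flame-made, undoped γ-WO3, dry 0–20 vol% O2 produces a non-monotonic relation between R and φ, while acetone in dry air produces a log-linear one. Forcing an oxygen fit there makes the answer depend on the points selected.

I can't extend that to every film. SnO2 behaves classically in oxygen-rich gas, and the matter is unsettled for γ-WO3 prepared or operated differently.

So each film starts with an oxygen staircase at working temperature, from 20% to zero and back, with both signals settled throughout. If ln R is linear in φ and retraces, I'll calibrate with it.

If it is non-monotonic, I'll leave it unfitted and examine the vapour at constant oxygen, relative to dry synthetic air. Provided those points are log-linear and the shifts dwarf the noise, I'll fit ln(R/R_air) = Δφ/(mkT) and quote an apparent m, without assigning it wholly to band bending.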